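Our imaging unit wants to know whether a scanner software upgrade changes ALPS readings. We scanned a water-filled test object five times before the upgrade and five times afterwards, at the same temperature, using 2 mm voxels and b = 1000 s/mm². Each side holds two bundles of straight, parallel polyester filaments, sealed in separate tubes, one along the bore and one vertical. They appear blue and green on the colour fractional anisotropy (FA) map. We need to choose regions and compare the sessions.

Place the regions in the centre of each bundle on the ordinary colour FA map, and use matching positions in every scan. The way the signal forms shows why this is sufficient.

Water moves readily along a filament bundle and more slowly across it. For the blue bundle along z, both Dxx and Dyy are transverse diffusivities. For the green bundle along y, the transverse pair is Dxx and Dzz. The index compares them:

ALPS = (Dxx,blue + Dxx,green) / (Dyy,blue + Dzz,green).

Now suppose a fraction f of both regions consisted of fibres along x, with similar transverse diffusivity and an axial diffusivity r times greater. The denominator would barely move, but the numerator would gain their fast axial diffusion. An underlying index A would read as A + f × (r − A).

This happens in brain white matter, where a minority of left–right fibres can pass through a voxel that still looks blue or green. There, one avoids voxels whose middle-to-smallest eigenvalue ratio exceeds about 1.8.

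In this object, each tube encloses one set of parallel filaments. No second population passes through it, so f = 0 and the added term vanishes. A crossing mask has nothing to correct, and the usual procedure applies.

1. Preprocess all scans identically and fit the tensors.
2. Confirm that the bundles line up with the image axes in both sessions.
3. Choose a slice through the bundle interiors, and centre a 2 × 2 voxel region in each, away from tube walls and bubbles.
4. Calculate the index for each side and average the two.
5. Report the mean change across the upgrade with its uncertainty, alongside the scatter among repeats.

Expect readings near 1, because evenly packed parallel filaments favour neither transverse direction. A clear departure calls for checking alignment, noise and gradient calibration.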